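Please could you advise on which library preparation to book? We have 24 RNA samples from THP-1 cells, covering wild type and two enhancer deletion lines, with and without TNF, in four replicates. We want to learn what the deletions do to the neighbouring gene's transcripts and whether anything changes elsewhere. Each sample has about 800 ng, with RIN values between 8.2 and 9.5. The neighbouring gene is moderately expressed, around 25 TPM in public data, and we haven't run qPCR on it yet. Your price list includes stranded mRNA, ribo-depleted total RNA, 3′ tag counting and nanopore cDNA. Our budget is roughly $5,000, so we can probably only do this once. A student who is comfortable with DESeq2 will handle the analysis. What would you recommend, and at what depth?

I would book stranded mRNA for all 24 samples, with paired-end 100 or 150 base reads at 30 to 40 million pairs each. Your RNA quality and quantity are ample. At 25 TPM, that should measure the neighbouring gene well and reveal substantial changes in splicing, first exon use or 3′ UTR length, while giving your student standard counts for DESeq2. It is plausibly within $5,000, but confirm the quote. If necessary, drop to 25 million pairs before sacrificing replicates.

The 3′ tag option is cheaper and suits gene-level counts and poly(A) site use, but misses most other changes in transcript structure. Ribo-depletion is better if enhancer RNAs or unspliced transcripts are central, although it needs roughly twice the depth. Nanopore cDNA is best for resolving complete isoforms, and I would reserve it for a few samples if the short reads suggest a switch.

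Before submitting, use about 100 ng per sample for qPCR of the neighbouring gene and a TNF target such as NFKBIA, since a failed stimulation is worth catching now. Go ahead even if the neighbouring gene looks unchanged, because one amplicon can miss an isoform shift. Submit about 400 ng of DNase-treated RNA, subject to the facility's minimum, and keep the rest for validation. Have the libraries prepared in one batch, in randomised positions, and sequenced as one pool.

For the analysis, fit genotype, treatment and their interaction, adding replicate day if the experiments were run in sets. The interaction tests whether a deletion changes the TNF response. Have your student also inspect coverage and junctions in IGV and run DEXSeq, as gene totals can hide opposing changes between transcripts. If the neighbouring gene has alternative 3′ UTRs, quantify them with QAPA with and without TNF, since an enhancer deletion may alter cleavage at the proximal poly(A) site, possibly only after stimulation. Confirm any shift by qPCR of the long UTR relative to the coding region.

If both lines remove the same enhancer, put most trust in changes they share, because THP-1 clones can differ for reasons unrelated to the edit and replicate cultures do not control for that.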